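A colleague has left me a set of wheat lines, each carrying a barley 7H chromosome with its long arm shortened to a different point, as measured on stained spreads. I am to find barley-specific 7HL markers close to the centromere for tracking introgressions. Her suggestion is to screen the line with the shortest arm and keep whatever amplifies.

That shortest arm could carry an invisible scrap of the barley tip, whose markers would amplify and look centromeric. I will therefore screen at least two independent lines with longer arms alongside it, including the next longest. I will keep a marker as proximal only if all of them retain it. Anything present in the shortest but missing from longer arms suggests a retained distal fragment, so I will place it from the other lines. The marker patterns will also decide which arms really are longer, since the microscope measurements may misorder them.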